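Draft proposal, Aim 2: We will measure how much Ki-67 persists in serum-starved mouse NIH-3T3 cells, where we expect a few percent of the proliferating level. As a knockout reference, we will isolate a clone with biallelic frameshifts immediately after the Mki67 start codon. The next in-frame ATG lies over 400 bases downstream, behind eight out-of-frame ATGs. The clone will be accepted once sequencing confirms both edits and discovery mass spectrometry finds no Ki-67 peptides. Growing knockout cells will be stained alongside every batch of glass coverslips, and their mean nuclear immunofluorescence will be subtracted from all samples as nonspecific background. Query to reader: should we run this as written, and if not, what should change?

The subtraction treats every photon from a knockout nucleus as nonspecific. Since I am looking for only a few percent of the proliferating signal, I need the reference to contain much less Ki-67 than that. A clone retaining two percent would pass as an excellent knockout for most purposes, yet could erase most of my result.

Sequencing establishes that the original reading frame is broken, which is some way short of establishing that no protein is made. The eight out-of-frame ATGs should intercept most scanning ribosomes, so I expect ordinary downstream initiation to be inefficient. They do not rule out reinitiation, a non-ATG start or splicing around the edited exon. Nearly all of this enormous coding sequence remains, and a product missing its beginning would probably keep the repeats that many Ki-67 antibodies recognize. Very early stops can also escape nonsense-mediated decay. Worse, my reference cells are growing, so their Mki67 transcription is high, and a small leak could rival the amount in starved cells.

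Would mass spectrometry catch that? Discovery runs routinely miss scarce proteins, so finding no peptides sets no useful limit at this level. Omitting the primary antibody would not settle it either, because that removes both cross-reactivity and real binding. Removing the sequence that encodes the epitope does settle it.

I am less troubled by staining variation, since each batch has its own reference, or by the glass, which all samples share. Growth state could alter nonspecific staining somewhat, but starving the reference alongside the samples deals with that at almost no cost.

I would change the reference to a sequence-verified deletion of essentially the whole Mki67 coding region on every allele, and subtract background from knockout cells in the matching growth state. I cannot say the frameshift clone would leak, but the risk is substantial at this sensitivity, and the proposed acceptance tests would not exclude it.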